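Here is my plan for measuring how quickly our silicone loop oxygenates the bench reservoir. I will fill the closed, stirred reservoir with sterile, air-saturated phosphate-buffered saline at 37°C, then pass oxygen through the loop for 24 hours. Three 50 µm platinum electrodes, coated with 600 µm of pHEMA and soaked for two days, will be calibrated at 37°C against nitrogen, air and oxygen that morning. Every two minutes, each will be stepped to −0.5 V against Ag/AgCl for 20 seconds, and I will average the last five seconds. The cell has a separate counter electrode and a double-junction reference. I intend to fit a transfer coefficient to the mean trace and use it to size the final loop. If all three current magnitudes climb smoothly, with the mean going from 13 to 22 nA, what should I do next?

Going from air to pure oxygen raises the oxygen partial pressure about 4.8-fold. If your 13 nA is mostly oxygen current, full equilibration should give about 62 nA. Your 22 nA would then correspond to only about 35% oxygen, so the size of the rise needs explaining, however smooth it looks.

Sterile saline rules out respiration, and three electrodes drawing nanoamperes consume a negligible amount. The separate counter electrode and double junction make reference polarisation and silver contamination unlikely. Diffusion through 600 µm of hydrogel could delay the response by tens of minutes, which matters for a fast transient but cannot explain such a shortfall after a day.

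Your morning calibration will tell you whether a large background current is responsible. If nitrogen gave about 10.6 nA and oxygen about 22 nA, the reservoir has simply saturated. Even that reading assumes that the calibration survives the day, and if oxygen gave nearer 60 nA, you have no known endpoint to check against. Would the current have stayed at 13 nA with the loop switched off? Each electrode receives 720 reducing pulses, and nothing in your plan separates their cumulative effect from arriving oxygen. Agreement among the three is no help, because they share the same schedule.

The likely direction of that effect comes from limited experimental evidence, and could not be calculated from your setup. Under thick pHEMA, pulsing every two minutes can raise the current by some 60–70% a day at constant oxygen, whereas hourly readings drift very little. The mechanism is unsettled and the size may differ for your electrodes, but it could account for nearly your whole rise and leave the final loop badly undersized.

I would set the fit aside and put the electrodes straight back into air-saturated saline at 37°C, still pulsing, allowing about two hours for the gel to equilibrate. If they settle well above 13 nA, they have gained signal, and you should repeat the run with fresh, calibrated electrodes read once an hour.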